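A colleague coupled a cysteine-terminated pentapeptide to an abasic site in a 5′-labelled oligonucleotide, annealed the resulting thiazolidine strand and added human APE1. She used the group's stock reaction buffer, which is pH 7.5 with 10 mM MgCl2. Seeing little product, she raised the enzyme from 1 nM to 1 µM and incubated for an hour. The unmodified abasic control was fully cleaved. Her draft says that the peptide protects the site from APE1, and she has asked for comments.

Raising the enzyme concentration is the customary test of a poor substrate, but it cannot make up for an unsuitable buffer. At 10 mM magnesium, APE1 cuts ordinary abasic sites quickly and peptide-thiazolidines hardly at all, so her positive control does not establish protection.

She should repeat the assay at 30°C, adding a series in 30 mM HEPES-NaOH pH 6.8, 0.1 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Magnesium is the decisive change, and she must allow for any EDTA in her stocks, which could bind all of it. She should titrate from 0.1 to about 600 nM enzyme and sample over 40 minutes. Expect a plateau near 20 nM and a half-life of a quarter of an hour or so, although other peptides and sequences may differ.

She should measure loss of the adduct band against enzyme-free and EDTA controls. A 3′-labelled version should then give a fragment that runs behind the plain abasic product, showing that the peptide is still attached. Her claim stands only if both buffers fail with excess enzyme and long incubation while the abasic control is cut.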